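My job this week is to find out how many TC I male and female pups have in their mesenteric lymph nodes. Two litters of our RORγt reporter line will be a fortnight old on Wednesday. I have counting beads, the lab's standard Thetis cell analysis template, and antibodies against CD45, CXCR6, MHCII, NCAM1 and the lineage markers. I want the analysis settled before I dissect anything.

Most people would draw the RORγt+ MHCII+ CXCR6− Thetis gate and then pick out subset I. That would leave me short by up to half, because TC I express so little RORγt that many never register on the reporter. Switching to a Cre fate map would still miss most of the dark ones. I cannot just multiply by two, either, as that assumes both sexes have the same detectable share.

So I will write a fresh template with no RORγt requirement. From single, living CD45+ cells I will exclude TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 and Ly6C positives, plus Siglec-F-high and CXCR6+ events. I will then take the MHCII-high cells and score all the NCAM1+ ones as TC I. Scaling by beads added over beads acquired, and dividing by the proportion stained, gives the number per mouse.

I need two controls on Wednesday: an NCAM1 fluorescence-minus-one tube and a pup without the reporter. With those I can record each animal's total alongside its reporter-positive and reporter-negative shares, and tell a difference in abundance from a difference in expression.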